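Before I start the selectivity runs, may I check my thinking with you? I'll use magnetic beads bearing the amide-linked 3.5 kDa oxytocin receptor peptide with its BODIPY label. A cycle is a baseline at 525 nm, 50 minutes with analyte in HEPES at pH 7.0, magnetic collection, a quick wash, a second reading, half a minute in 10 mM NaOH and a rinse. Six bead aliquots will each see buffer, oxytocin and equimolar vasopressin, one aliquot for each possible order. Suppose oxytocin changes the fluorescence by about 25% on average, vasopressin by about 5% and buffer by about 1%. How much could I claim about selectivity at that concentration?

You could claim that the sensor responds preferentially to oxytocin at that concentration, with about five times the vasopressin signal. Taking off the buffer response gives 24% against 4%, or roughly sixfold, provided the six aliquots agree reasonably well.

I do wonder about the NaOH, since 10 mM is around pH 12 and could wear down the dye or peptide. But each aliquot gets only a minute of it before its last measurement, and amide links tolerate that easily. Each cycle also has its own baseline, so a modest loss of label or beads largely divides out. And with all six orders, every analyte comes first, second and third equally often, so any gradual decline falls on all three alike. I can't see that creating a 25% versus 5% gap.

So go ahead, and report the paired differences with their spread. Vasopressin seems to give a small response of its own, so I'd say "selective for oxytocin over vasopressin at this concentration", treating the sixfold figure as a ratio of responses, since affinities would need concentration curves.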